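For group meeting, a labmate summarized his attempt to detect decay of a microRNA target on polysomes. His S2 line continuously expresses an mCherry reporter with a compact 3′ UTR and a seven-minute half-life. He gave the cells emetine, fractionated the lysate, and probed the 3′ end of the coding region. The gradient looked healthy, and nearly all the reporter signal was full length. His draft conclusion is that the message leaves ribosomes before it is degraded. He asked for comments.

The conclusion is premature, because decay on ribosomes could produce the same blot. Emetine holds ribosomes in place, but the nucleus goes on supplying intact reporter, beside which transient fragments are faint. Loading more RNA would leave that proportion unchanged.

The most useful change is to block transcription for about one half-life before arresting ribosomes. Messages already made then move into decay with no newcomers replacing them. He can keep his reporter and leave the nucleases functional.

I recommend splitting a culture three ways. One flask gets actinomycin D at 5 µg/mL seven minutes before emetine, another gets it three minutes before, and the third gets emetine alone. In each, use emetine at 100 µg/mL for ten minutes, leaving any actinomycin D in the medium. Lyse the harvested cells in hypotonic buffer with 0.2% Triton X-100, clear the extracts, and run 15–40% sucrose gradients.

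He should add a separate probe for the 5′ part of the coding region. The evidence to seek is shortened RNA in polysome fractions that retains the 3′ part and lacks the 5′ part. He should adopt whichever condition shows the most fragment relative to intact RNA while remaining easy to detect. That comparison matters because the enrichment has only qualitative support from very few reporters.

Weaker bands are expected. The surviving full-length fraction is roughly 2^(−t/half-life), so seven minutes costs half, while 28 minutes would cost about 94%. His compact UTR should help separate fragments from the main band.

Three controls complete the experiment. The absorbance profile should be unaffected by actinomycin D. Five minutes of harringtonine at 2 µg/mL, used instead of emetine, should shift the mRNA toward the top of the gradient. A reporter with a mutated microRNA site should give far fewer fragments.

Any fragments he finds will have been enriched on purpose, so he should not report their intensity as a steady-state level or a decay rate.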